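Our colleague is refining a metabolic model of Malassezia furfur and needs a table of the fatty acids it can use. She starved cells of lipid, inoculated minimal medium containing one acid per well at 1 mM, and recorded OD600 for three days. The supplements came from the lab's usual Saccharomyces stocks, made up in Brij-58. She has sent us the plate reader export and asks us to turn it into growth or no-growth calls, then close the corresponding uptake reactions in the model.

These wells cannot justify closing any reaction. Brij-58 serves Saccharomyces fatty acid synthase mutants well, but starved M. furfur fails to grow in it even with 1 mM oleic or palmitic acid. The model would inherit false negatives, and any faint positives could reflect leftover lipid.

She should repeat the plate in 1% Tergitol NP-40, which allows efficient growth on both acids and none by itself. Nonidet P-40 is a different product. She can warm each acid into 10% Tergitol at 10 mM, filter, and dilute tenfold into minimal medium. The inoculum should be suspended without Tween and starved for three days at 33°C. Each supplement needs its own cell-free blank.

We should make calls only once carrier-only wells stay clear and palmitic and oleic acids give similar growth. Because the evidence covers just one M. furfur strain, she should include both detergents with and without palmitic acid. Even then, a negative applies only to the free acid, since the same chain might be usable from a phospholipid.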